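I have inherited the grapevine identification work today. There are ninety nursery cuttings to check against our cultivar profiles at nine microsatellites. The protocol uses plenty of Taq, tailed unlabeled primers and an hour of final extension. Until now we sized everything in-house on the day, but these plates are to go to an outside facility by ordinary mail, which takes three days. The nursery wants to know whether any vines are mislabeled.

I should add EDTA to about 3 mM the moment cycling finishes, checking that this covers the magnesium in our mix. Freezing promptly and shipping frozen would also do.

Simply sealing and mailing the plates would give Taq three warm days to attach a second untemplated base to fragments that are already A-tailed. A cold pack would only slow it. With dinucleotide markers, that puts alleles between bins, and I could reject a correctly labeled vine. If conversion were complete, I would not even have a doublet to warn me.

Our generous enzyme, long hold and primer tails could all make matters worse. I will trim the first two as far as I can without bringing back minus-A peaks.

I cannot tell whether these particular primers are vulnerable, since little is known across assays. I will get same-day traces for a few known vines, then mail each with and without EDTA. For every marker, I will divide the longer peak's height by the sum of both heights. An increase only without EDTA would implicate the enzyme.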